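A quick look at surface markers would suggest that L-778,123, which prevents lipid attachment to proteins, stops HL60 leukaemia cells from maturing. Their maturation genes switch on regardless, and the markers probably just fail to reach the membrane. Any measurement made at the cell surface can mistake altered transport for a change in the process under study.

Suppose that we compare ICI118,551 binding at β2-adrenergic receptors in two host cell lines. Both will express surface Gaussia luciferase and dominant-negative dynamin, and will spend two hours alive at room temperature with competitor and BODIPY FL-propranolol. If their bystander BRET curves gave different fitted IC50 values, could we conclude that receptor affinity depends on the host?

Like those markers, receptors are counted only once they reach the surface, so a drug's effect on transport could be read as an effect on binding. Here the error runs upward: low ICI118,551 concentrations increase BRET at room temperature, possibly through extra receptor delivery. Unequal humps in the two lines could yield different fits with identical affinities.

Dominant-negative dynamin does not prevent this rise, whereas incubation on ice restores normal competition. Before comparing hosts, proceed as follows.

1. Add 300 nM tracer and the competitor series in HEPES-buffered saline, including tracer-only and tracer-free wells.
2. Hold both lines on ice for two hours.
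3. Add 5 µM native coelenterazine and immediately read the 530/480 nm ratio.
4. Subtract the tracer-free ratio, and fit only curves with no reproducible rise above tracer alone.
5. Confirm that longer incubation leaves each IC50 unchanged, then compare Ki values calculated from each line's tracer Kd on ice.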